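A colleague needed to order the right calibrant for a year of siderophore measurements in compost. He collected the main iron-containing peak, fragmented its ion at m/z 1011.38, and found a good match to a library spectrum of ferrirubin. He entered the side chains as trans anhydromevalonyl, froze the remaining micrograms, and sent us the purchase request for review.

Hold the order, because the cis isomer, ferrirhodin, gives a similar spectrum while iron is bound. Remove the metal from an aliquot with 8-hydroxyquinoline, then fragment the protonated ligand at m/z 958.47. Buy ferrirubin if a rich spectrum shows strong expulsion of internal hydroxyornithine (130.074 Da), with all three acyl groups retained. Buy ferrirhodin if sequential acyl losses of 112.052 Da predominate. A faint loss of 130.063 Da is merely acyl plus water. This distinction rests on few compounds, so an unclear result calls for both standards.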